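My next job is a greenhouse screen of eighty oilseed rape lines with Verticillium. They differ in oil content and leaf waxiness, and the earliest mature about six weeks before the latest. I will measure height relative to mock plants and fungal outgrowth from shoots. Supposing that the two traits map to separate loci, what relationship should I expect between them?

I would be comparing scores among lines that differ widely in something else, their pace of development. Whenever a background difference feeds a score, those who have more of it can appear to excel at the thing being tested. Picture memory tests suffer from this: rejecting a near-copy counts as sharp discrimination, although simply forgetting the original earns the same point.

Early maturity might earn my lines a good height score in a comparable way. In Arabidopsis, slow families tend to be more stunted and less colonised, probably explaining why the healthiest-looking tend to hold more fungus, with a correlation near 0.3. If that carries over, I could mistake susceptible lines for resistant ones. It is only a suspicion, though. In Brassica crops worse symptoms can accompany heavier colonisation, so I cannot borrow the sign.

What I can say is that separate loci are insufficient grounds for predicting independence. I will time maturity in the mocks and sample shoots at a matched developmental stage. Then I will correlate maturity with each trait and multiply the coefficients. Two negatives would predict more fungus in the less stunted lines, and opposite signs would predict less. I will commit to a direction only once I have both.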